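Does the strongest setting give the most product?

In a magnetic mill for frozen, dried root, it may not. The fastest rate can leave bigger particles than a moderate rate, possibly because the striker is pulled back in mid-blow. Operators have to compare speeds.

In lung organoid culture, removing growth factors while adding a maturation drug gives impressive markers but, for unknown reasons, can leave unhealthy clumps that are hard to separate. The drug alone is preferable when live cells are needed. In both, forcing the step costs usable material.

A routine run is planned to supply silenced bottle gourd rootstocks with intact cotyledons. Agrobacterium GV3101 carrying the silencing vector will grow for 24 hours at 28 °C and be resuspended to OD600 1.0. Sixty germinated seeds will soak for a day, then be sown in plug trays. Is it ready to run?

One setting needs changing. Bacterial density acts like the mill's speed or the medium's severity, and the product is graftable, silenced seedlings. Expect to miss silencing in about three quarters of them, possibly through bacterial stress. Long seed soaks need a much thinner suspension than leaf infiltration does.

1. Resuspend in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.
2. Dilute to OD600 0.4, the best available estimate for bottle gourd.
3. Soak for one day, omitting vacuum, surfactant and antioxidants.
4. Score parallel phytoene desaturase controls at three weeks. Most should have bleached true leaves.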